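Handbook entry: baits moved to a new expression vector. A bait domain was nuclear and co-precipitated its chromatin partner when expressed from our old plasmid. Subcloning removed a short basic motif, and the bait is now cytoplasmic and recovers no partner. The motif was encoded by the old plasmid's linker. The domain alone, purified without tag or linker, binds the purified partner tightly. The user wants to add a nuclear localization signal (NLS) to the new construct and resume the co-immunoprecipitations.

Co-immunoprecipitation often depends on two proteins sharing a compartment before lysis, so a bait that can bind perfectly well may recover nothing when import fails. Adding an NLS is the usual remedy.

Extra care is needed when a protein's own basic motif has been deleted and rescue is offered as proof that it serves only for import. The new signal might stand in for the native one in binding, and the motif should then be tested through substitutions that preserve import. In this case, the lost motif came from the plasmid, and the domain binds without it. No native binding determinant has been removed, so proceed with the ordinary repair.

1. Sequence the new construct. This confirms that the domain is intact and in frame with its tag.
2. Add a standard NLS beside the tag, separated from the domain by a flexible linker. The signal must be exposed for importin to reach it.
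3. Make a control carrying the same tag and NLS on an unrelated protein. Basic peptides can raise background in nuclear extracts.
4. Image the old, new and repaired baits with a nuclear stain. A negative precipitation means little unless import has been restored.
5. Precipitate all three baits and the control in parallel, at similar expression levels. Identical extraction and washing make their recoveries comparable.
6. Blot inputs and eluates for both proteins, and repeat with nuclease treatment. These checks reveal unequal capture and bridging by nucleic acids.
7. If the repaired bait is nuclear and recovers the partner above the control, record the fault as lost import and resume work. If it is nuclear but still fails, try the tag at the other end, since the new arrangement may obstruct binding.

There is no need to make point mutants of the old linker, which is no part of the protein under study.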